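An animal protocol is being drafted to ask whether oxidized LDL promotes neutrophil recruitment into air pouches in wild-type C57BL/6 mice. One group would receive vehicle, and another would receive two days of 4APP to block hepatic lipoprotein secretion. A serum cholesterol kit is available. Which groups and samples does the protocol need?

Most people would designate the 4APP group as depleted once its cholesterol fell. But total oxidized LDL equals LDL concentration times oxidation per unit. In these mice, 4APP halves LDL/VLDL cholesterol while isolated LDL is nearly twice as oxidized per unit of protein. Half times nearly two suggests little net change.

Schedule antioxidant-protected plasma collection from both groups. As your first criterion, try apoB capture with E06 detection of oxidized phospholipids, using equal volumes diluted equally into the linear range. If that signal falls clearly less than cholesterol, cholesterol overstates depletion. Put this comparison before the pouch experiments.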